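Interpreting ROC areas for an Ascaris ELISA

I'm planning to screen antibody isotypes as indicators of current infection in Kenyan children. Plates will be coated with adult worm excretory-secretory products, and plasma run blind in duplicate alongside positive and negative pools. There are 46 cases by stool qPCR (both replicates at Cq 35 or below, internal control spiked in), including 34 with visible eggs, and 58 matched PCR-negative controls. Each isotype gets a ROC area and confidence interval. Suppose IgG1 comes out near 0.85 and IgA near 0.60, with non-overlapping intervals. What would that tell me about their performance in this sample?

I'll start with the worm and follow its two signals. Its DNA reaches stool mostly in eggs, which can be unevenly distributed or resist extraction. The spike checks for inhibition, though not for egg breakage, so a few light or immature infections could land among the controls. That would tend to pull both areas towards 0.5, without manufacturing a large gap.

Microscopy loses more, since it examines very little stool. The 12 egg-negative cases are therefore probably light infections, and I wonder whether they distort the comparison. Each overall area is a weighted average of the areas for the 34 and the 12 against the same controls. If both isotypes performed at chance in those 12, the egg-positive areas would be about 0.97 for IgG1 and 0.64 for IgA. Erasing the gap would require IgG1 to rank those children almost perfectly while IgA ranked them below almost every control. That is implausible, and duplicate PCR positivity is a reasonable case definition.

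Then I follow the antibody. Much IgA goes into the gut and never reaches the plasma tube, and what does reach the well competes with IgG for antigen. IgG1 stays in circulation, including antibody left from earlier infections or raised against other worms. These effects could help explain the areas, but they are part of how the plasma assays really perform, and the matched controls already let them count.

So I would conclude that IgG1 discriminates current, qPCR-defined infection well in this sample, and clearly better than IgA. A randomly chosen case would outrank a randomly chosen control about 85% of the time with IgG1, against 60% with IgA, which is weak and may be indistinguishable from chance if its interval includes 0.5. The non-overlapping intervals are conservative evidence of a real difference. I would take IgG1 forward, with sensitivity and specificity to be stated once a cutoff is chosen.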